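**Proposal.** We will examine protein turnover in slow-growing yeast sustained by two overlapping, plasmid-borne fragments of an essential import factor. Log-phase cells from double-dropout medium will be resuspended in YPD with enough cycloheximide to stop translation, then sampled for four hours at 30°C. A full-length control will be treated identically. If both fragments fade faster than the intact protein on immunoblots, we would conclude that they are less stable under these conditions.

**Review.** Moving an unfit strain off selection made me pause, because fitter variants can displace the intended type as a population expands. For split genes with an overlap, a night of unselected growth can restore the full-length product, probably through recombination. Hence the need to select both plasmids whenever such strains are propagated. A takeover could make fragments seem to disappear.

However, takeover requires multiplication, and these cells meet YPD only once translation is blocked. They cannot outgrow one another, nor could a newly rebuilt gene yield protein. All the growth occurs beforehand, under double selection.

The conclusion would be justified. Run the chase in YPD as written, load equal culture volumes, and compare each band with its own starting intensity.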